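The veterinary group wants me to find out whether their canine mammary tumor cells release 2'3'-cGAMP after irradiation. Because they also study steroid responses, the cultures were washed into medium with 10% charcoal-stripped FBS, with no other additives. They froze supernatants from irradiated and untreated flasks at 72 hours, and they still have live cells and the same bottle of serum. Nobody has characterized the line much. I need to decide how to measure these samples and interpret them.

These samples are worth running. Had they contained ordinary FBS without an inhibitor, I would worry that soluble ENPP1 had erased the signal. Stripped FBS can lack that activity, although most serum protein stays behind, so released cGAMP may well have accumulated. The larger unknown is whether the dog cells make active ENPP1.

I will read the frozen supernatants by ELISA at several dilutions. Separately, I will spike 100 ng/mL into their medium alone, onto washed canine cells, and onto known ENPP1-positive cells, sampling at zero and 20 hours. Medium alone should stay near the input, so a kit centered on 2 ng/mL needs 1:50. Wells with cells also get 1:5.

Recovery is final divided by initial concentration, and cellular loss is 1 − (recovery with cells / recovery without). If the canine cells cause loss that an ENPP1 inhibitor prevents, I will treat their release values as underestimates.

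Support for this stability is limited to one serum product, and overnight survival does not prove three-day survival. I will therefore resample the cell-free spike at 72 hours.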